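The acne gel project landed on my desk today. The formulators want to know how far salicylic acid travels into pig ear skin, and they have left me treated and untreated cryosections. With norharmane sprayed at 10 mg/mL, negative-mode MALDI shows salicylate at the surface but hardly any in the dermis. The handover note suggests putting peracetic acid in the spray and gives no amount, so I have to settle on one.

A broad dilution series could miss the benefit entirely. I expect help only around 5 mM, with almost none at 1 mM and outright harm by 10 mM. That is unverified for skin, so I will spot salicylate in triplicate on untreated dermis and coat it using 0, 2, 3.5, 5 or 7 mM. Because response follows crystal quality, I will inspect the coated skin microscopically as well as comparing m/z 137.02 intensities with the zero control. I want small, even crystals and an improvement exceeding scatter. If two levels tie, I will use the lower.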